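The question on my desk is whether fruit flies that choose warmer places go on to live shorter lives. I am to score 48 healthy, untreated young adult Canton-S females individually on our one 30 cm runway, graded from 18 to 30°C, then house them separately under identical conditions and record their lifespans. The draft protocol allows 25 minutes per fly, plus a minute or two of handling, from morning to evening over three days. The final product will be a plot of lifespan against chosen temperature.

Everything rests on the horizontal axis of that plot. Canton-S flies prefer warmer temperatures later in the day, so under the draft protocol a fly's score would partly record her place in the queue. That added variation could blur a real relationship with lifespan, and I would only see the disappointing plot months later.

I don't need the long wait. Adult Canton-S flies tested alone on a 30 cm gradient give much the same average at three minutes as at 10–20 minutes. Because I need individual scores, it also matters that their three-minute readings are similar in the same fly from one day to the next. With handling, I can test 24 flies in two hours. These are my steps.

1. I will number the flies and assign them at random to two consecutive afternoons, both running from 2:30 to 4:30 pm.
2. I will coat the runway's walls and ceiling with Fluon to keep the flies on the floor. The room will stay near 25°C and 50–65% humidity, with steady lighting, since these flies choose cooler spots in darkness.
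3. Before each session, I will give the gradient 10 minutes to equilibrate and check the infrared thermometer against a contact probe.
4. I will introduce one fly, wait three minutes, and record the temperature where she is, along with the clock time.
5. I will retrieve her into her numbered vial and recheck the gradient before the next fly.
6. I will repeat the two sessions on the following two days in a fresh random order, and average each fly's two readings to reduce chance variation.

I can't tell from a single reading whether a fly would have shifted a little afterward, but the project doesn't ask about movement within a trial. I will book four afternoons and plot lifespan against the averaged three-minute scores.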